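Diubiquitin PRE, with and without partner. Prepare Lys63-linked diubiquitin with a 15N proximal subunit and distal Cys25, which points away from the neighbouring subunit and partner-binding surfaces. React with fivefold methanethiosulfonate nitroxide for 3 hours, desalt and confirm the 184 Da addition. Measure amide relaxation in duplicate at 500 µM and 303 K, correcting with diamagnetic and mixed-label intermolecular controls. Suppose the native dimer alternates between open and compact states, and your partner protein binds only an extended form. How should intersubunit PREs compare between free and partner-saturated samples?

The straightforward expectation is that intersubunit PREs will be substantial in the free dimer and much smaller with the partner bound. The enhancement falls with the sixth power of the distance between the nitroxide and the amide proton. Provided exchange is fast, even a modest compact population gives clear enhancements on the parts of the proximal subunit that approach the label. A partner that binds only the extended form depletes that population and increases the distances.

This reading would fail if the cysteine or its nitroxide created a compact state, disrupted an existing one or prevented binding. For that to happen, the tag would generally need to sit in an interface or disturb the fold. Here it points away from both the neighbouring subunit and the partner-binding surfaces, and ubiquitin is a very stable protein that tolerates surface substitutions well. The adduct is small, and the 184 Da increase confirms a single addition. The same tagged protein is also used in both samples. There is therefore little reason to expect the label to change the direction of the comparison. Encounters between different dimers at 500 µM are accounted for by the mixed-label control, and the diamagnetic reference accounts for ordinary relaxation, including the slower tumbling of the complex.

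The expected result holds. Free diubiquitin should show patches of elevated PRE on the proximal subunit, reporting its compact states, and these should fall markedly at partner saturation. Amides more than roughly 25 to 30 Å from the label in the extended complex should approach baseline, while any that remain closer may keep some enhancement. Slower tumbling raises the PRE at a given distance, but the steep distance dependence should outweigh this. Read the decrease as loss of the compact states as the partner captures the extended form.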